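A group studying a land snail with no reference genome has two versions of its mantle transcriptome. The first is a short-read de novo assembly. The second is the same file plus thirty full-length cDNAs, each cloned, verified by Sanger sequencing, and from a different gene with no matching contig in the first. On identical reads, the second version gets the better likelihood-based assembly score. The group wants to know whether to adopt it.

Start by identifying what changed between the files, because that determines what the gain means.

Reads are sampled from transcripts according to abundance and length. RSEM-EVAL models this process, giving roughly:

score = log probability of the reads given the assembly − penalties for assembly size and complexity.

A contig that explains previously unexplained reads earns something for each read, while its cost depends mainly on its length. Completeness gains can therefore outweigh the cost of many duplicates, and a misjoined contig still explains most of its reads. TransRate emphasizes correctness and low duplication, so it can nearly invert a ranking of assemblers. Selecting one score then largely selects the winner. The evidence across labs is mixed, so when comparing assemblers, check both and resolve conflicts by measuring full-length recovery and redundancy separately.

Here, the shared contigs are unchanged. The additions are verified and represent absent genes, so they bring no duplicates, fragments or false joins. The gain reflects real transcripts recovered. The ordinary reading holds, and the group should adopt the higher-scoring version.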